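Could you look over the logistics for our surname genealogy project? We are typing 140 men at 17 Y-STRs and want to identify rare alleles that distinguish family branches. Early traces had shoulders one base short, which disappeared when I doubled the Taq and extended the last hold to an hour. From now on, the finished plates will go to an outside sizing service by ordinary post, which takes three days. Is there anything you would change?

Add EDTA to about 3 mM immediately after cycling, making sure it covers the magnesium. Otherwise Taq can keep working in the post, adding a second untemplated base. Three warm days may convert an allele entirely into a clean peak one base longer, mimicking your rare variants. Cold packs only slow this.

Your shoulder fix increases the risk, so reduce the enzyme and hold to the minimum that works. Susceptibility varies between assays, so have a few reactions sized fresh and compare them with their posted counterparts before trusting unusual alleles.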